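How much activity does a positive result require? In E. coli, a badly damaged biotin-synthesis enzyme can restore growth when overproduced, because each cell needs only a few hundred biotin molecules. The mutant passes the same test as the healthy enzyme.

In yeast, a potent growth-inhibiting enzyme can act even with its sugar-controlled promoter shut. Repression is probably incomplete, and a few enzyme molecules can alter many targets. In each case, a response that needs very little makes reduced activity look considerable.

**Worked case**

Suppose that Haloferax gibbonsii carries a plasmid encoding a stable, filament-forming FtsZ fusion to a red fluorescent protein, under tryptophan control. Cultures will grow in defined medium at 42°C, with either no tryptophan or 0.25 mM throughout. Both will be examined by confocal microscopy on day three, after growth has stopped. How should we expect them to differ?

Here too, the control has only been turned down, and whatever remains may exceed a low detection threshold. The unsupplemented promoter resembles the shut yeast promoter, while forming a spot, like meeting the biotin requirement, probably takes little protein. Plentiful uninduced foci could thus be mistaken for nearly full expression.

The analogy cannot give their appearance, but H. volcanii offers a provisional guide. There, tagged FtsZ1 forms foci equally often in both conditions. Uninduced cells have several small spots, about one tenth as bright, which clear within roughly 12 hours of regrowth. Induced cells typically have one large, persistent focus, probably aggregated protein.

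To check H. gibbonsii, choose settings covering at least a tenfold range, and compare spot counts, sizes and intensities with plasmid-free cells. Image at 0, 6, 12 and 18 hours after dilution, and reduce induction if solitary bright foci survive regrowth.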